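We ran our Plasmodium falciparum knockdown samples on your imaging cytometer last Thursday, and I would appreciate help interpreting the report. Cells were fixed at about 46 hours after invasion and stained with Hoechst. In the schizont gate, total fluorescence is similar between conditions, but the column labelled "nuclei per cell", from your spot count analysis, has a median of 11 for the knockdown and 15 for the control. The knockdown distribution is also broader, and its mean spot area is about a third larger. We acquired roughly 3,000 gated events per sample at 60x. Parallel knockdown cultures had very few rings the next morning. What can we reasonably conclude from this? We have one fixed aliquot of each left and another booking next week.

The knockdown schizonts appear to make roughly normal amounts of DNA but package it into fewer, larger resolvable masses. My best bet is impaired chromosome segregation or nuclear division. Eleven spots that are each a third larger give nearly the same total area as 15, which fits. However, "nuclei per cell" really means Hoechst foci, so report it that way. At 60x, touching or overlapping nuclei merge, while one undivided nucleus can hold several foci.

There are three explanations worth separating:

1. Nuclei fail to divide properly. Expect enlarged, uneven or connected masses that persist in mature cells.
2. Development is delayed or segmentation fails. Nuclei become more compact and distinct late on, so either could lower the count. Delayed parasites should produce rings later.
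3. Normal nuclei are being merged by the analysis because of crowding or poor focus. The difference should then disappear in 3D images.

The scarcity of rings supports a real defect, but could also reflect failed egress or invasion.

Start with the existing files. Restrict both samples to well focused, singly infected cells with matched Hoechst intensity, and inspect the masks on about 100 cells each. Compare the proportion of parasites reaching the schizont gate too, since gating on DNA can hide a replication defect.

I would use the remaining aliquots for confocal or Airyscan z-stacks, scoring 30 to 50 schizonts each, blinded, with Hoechst and GAP45 or MSP1 staining to show segmentation. Keep half of each for expansion microscopy with a membrane stain, if the fixation is compatible, because separate DNA masses can share one envelope.

For next week, synchronise to a window of two to three hours and sample at about 42, 46 and 50 hours. Include a portion held from about 44 hours in 10 µM E64, so that mature controls aren't lost to egress, and smear the untreated cultures for rings through the next day. Count nuclei on Giemsa smears at each time point too. Clearly fewer nuclei than foci, in the knockdown only, would suggest segregation without division, though Giemsa can also merge crowded nuclei. Counts that catch up by both stains, with merozoites forming, indicate delay. A persistent gap, confirmed by envelope imaging and across three independent experiments, would support a division defect.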